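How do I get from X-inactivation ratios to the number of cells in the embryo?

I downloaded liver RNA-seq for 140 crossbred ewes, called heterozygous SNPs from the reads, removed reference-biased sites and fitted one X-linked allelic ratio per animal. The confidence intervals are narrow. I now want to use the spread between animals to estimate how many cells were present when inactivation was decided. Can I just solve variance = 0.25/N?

Screen the ewes first. Some public libraries are imbalanced on autosomes too, despite bias filtering and narrow intervals. They inflate your variance and make N too small.

For each ewe, repeat your exact calling, filtering and fitting on the two autosomes nearest the X in length, folding reference fractions as max(r, 1 − r). Discard her if either fitted estimate is 0.60 or more, because her X value cannot be read as a cell fraction. Then calculate the variance around 0.5 from the remaining animals. The cutoff is empirical, so check that most of your autosomal estimates fall below it.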